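When can I trust a reference to hold still? Apparently not when blotting for the kinase AKT. Long exposure to certain inhibitors can reduce the total protein, for unknown reasons. The phosphorylated form, expressed relative to that total, then seems to climb more than it really does.

Immune display errs the other way. Destroying an abundant protein puts more of its fragment on the cell surface, but can also increase the molecules that hold fragments, probably by relieving a shortage. Normalising to those holders hides part of the gain. Both references respond to the conditions being tested.

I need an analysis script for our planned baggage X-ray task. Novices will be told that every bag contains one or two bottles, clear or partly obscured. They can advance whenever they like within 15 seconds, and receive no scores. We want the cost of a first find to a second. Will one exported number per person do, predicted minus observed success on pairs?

My equivalent of total AKT or total holders is the prediction, built from single-bottle trials. Our briefing could act on it as the drugs do. With laboratory displays, certainty that something is present keeps people going until the first hit, lifting single-target accuracy without helping pairs. For bags that is only a suspicion, but it would exaggerate the cost, and one number would conceal why.

I have no independent standard to renormalise against, so the guarantee must go before collection. I'll write "zero, one or two bottles", add bottle-free bags and permit an empty response. The script will export both single-bottle hit rates, success on pairs and search times, counting timeouts as 15 seconds. If pilot volunteers miss lone obscured bottles only by timing out, I'll look for whatever still implies that a bottle is certain.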